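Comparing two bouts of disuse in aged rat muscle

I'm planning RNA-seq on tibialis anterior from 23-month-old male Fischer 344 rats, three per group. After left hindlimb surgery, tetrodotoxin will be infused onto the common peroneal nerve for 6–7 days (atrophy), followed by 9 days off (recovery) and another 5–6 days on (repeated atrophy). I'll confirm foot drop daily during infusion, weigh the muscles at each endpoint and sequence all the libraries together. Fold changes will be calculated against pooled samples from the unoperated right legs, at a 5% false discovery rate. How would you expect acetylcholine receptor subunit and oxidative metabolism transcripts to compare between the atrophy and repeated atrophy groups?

Acetylcholine receptor transcripts respond to the loss of muscle electrical activity. Silencing the nerve raises myogenin and switches on receptor genes along the whole fibre within days, even with the axons intact. Oxidative transcripts fall as contractile demand disappears. Both bouts are long enough to produce these responses, so the one-day difference in duration should matter little.

One concern is the reference. At 23 months, the right legs will contain some spontaneously denervated fibres, raising baseline receptor expression, and their loading may change. This is probably small beside the effect of silencing the entire muscle. A common reference also cancels when the two treated groups are compared directly.

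Another is that RNA-seq measures each transcript's share of the total, so more fibroblast and immune RNA after prolonged disuse could dilute mitochondrial transcripts. This could contribute to a modest difference between bouts, but is unlikely to explain the main response. A parallel fall in other fibre-specific transcripts would reveal it.

The larger interpretive issue is what would happen if muscle had no memory of the first bout. Aged muscle is unlikely to recover fully in nine days, so the second block would start in smaller, partly remodelled fibres, with longer exposure to the cuff. Carryover or nerve injury could then deepen the response by itself, and foot drop cannot distinguish injury from blockade. The recovery group's weights and transcripts, together with the return of dorsiflexion, will help to assess this.

The likeliest result is the same direction in both groups: Chrna1, Chrnd and usually Chrng strongly increased, Chrne changing less, and respiratory chain, TCA cycle and fatty acid oxidation transcripts decreased. Repeated atrophy will probably show deeper oxidative suppression and receptor induction at least as strong, although many individual differences may miss significance. That would indicate a greater cumulative response, without by itself establishing molecular memory.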